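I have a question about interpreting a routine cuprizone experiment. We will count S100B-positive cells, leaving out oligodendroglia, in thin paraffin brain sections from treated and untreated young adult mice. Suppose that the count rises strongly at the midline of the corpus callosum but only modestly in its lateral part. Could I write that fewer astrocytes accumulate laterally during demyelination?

Those counts arise only from cells that stain, and staining coverage differs between your regions. In such sections, S100B labels nearly all midline GFAP-positive cells but can miss a third or more laterally, both in untreated mice and during demyelination. The smaller rise could therefore reflect fewer added astrocytes, missed cells, or both. Stain for GFAP to detect the cells S100B omits, and compare treatments separately at fixed midline and lateral positions. Report GFAP-positive cells, since GFAP's own coverage there is unestablished, and withhold the regional claim until you have those counts.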